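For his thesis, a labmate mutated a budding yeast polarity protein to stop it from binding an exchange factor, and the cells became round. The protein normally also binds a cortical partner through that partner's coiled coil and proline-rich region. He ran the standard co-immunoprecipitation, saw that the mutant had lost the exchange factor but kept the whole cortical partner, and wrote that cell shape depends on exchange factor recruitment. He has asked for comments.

The conclusion is premature, because either region of the cortical partner might keep it on the beads after the other has let go. Repeat the precipitation with partner lacking the coiled coil and, separately, partner lacking the proline-rich region, keeping the whole partner alongside. Compare the same wild-type and mutant proteins used to score shape, and check inputs. Credit recruitment only if both contacts survive. If the mutant misses a deletion partner that wild type binds, report that rounding could reflect the lost cortical contact, the lost exchange factor, or both.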